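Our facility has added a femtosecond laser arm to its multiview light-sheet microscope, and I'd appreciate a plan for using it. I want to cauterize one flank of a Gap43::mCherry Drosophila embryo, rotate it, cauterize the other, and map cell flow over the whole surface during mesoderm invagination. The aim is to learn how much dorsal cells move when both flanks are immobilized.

The natural first try is to draw a straight line at one depth, rotate, and reuse that depth. On a curved egg, this leaves spots at different distances from the surface. Those 2–5 μm into the epithelium anchor it only temporarily before detaching, so your map would blend restrained and freed flow. Spots at the interface with the vitelline membrane can endure throughout invagination. Users have learned this by doing, without a formal comparison, and you should build your targeting around it.

Before furrowing, locate the interface along the first flank and make the focus follow it spot by spot. Locate it again after rotating. Fill the back aperture and start with 200 mW there for 40 ms per spot, adjusting for your optics, since those values come from a 1,030 nm, 50 MHz system at 1.1 NA.

Choose views that revisit both rows every 15–20 s, and draw kymographs across each to find detachment or tearing. Build your dorsal flow map from the frames in which both rows hold, and map later frames separately.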